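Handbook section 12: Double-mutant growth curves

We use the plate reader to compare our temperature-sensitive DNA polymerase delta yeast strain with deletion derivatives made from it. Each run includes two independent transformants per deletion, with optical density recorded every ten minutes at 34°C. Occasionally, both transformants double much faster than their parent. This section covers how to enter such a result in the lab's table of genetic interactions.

1. Grow wild type, parent and both assayed transformants at permissive temperature, then warm them until the parent's polymerase is depleted. Many such mutant proteins are unstable, so regaining protein can restore growth.
2. Immunoblot for polymerase with a loading control before classifying anything. Matching curves are insufficient, because a mutagenic allele can generate and select suppressors in both transformants.
3. If polymerase has returned, enter "rescue associated with restored protein." Backcross and complement, since either a suppressor or the deletion could be responsible.
4. If levels match the parent's, still run those genetic tests, because some suppressors leave abundance unchanged.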